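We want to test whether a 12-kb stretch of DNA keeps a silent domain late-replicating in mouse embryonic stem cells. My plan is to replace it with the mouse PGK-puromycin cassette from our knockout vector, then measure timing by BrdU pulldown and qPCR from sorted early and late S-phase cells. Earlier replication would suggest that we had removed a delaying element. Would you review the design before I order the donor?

Use a short, terminated human PGK marker, and flank it with recombinase sites so that you can remove it. Your replacement adds an active gene as well as deleting DNA. Mouse PGK can advance a silent, late domain, which would look just like the loss of a delaying element, whether you read it by qPCR or sequencing.

Upstream of Ptn, a short human PGK cassette avoids the detectable advance caused by its mouse counterpart. Your locus and puromycin unit could behave differently. Include a polyA signal and avoid a design that drives a long neighboring gene, because human PGK can then advance timing too.

Make two independent control clones with the cassette at that site and the 12 kb intact. Compare them with parental cells by early/late Repli-seq, adding more fractions if a small shift in a very late region matters. If they show no shift, measure the deletion against them. If they shift beyond replicate variation, excise the marker and retest before calling the missing DNA a delaying element.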